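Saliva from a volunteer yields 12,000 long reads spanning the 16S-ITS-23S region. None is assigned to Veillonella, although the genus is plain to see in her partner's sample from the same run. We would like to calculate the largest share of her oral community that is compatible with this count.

Let p be the genus's true share. Each template must survive extraction, amplification, filtering and classification. Combine these into r, its recovery relative to the whole community. A read then belongs to Veillonella with probability rp, so for N reads:

P(zero) = (1 − rp)^N ≈ exp(−Nrp).

Setting this to 0.05 gives Nrp ≈ 3, so the ceiling is

p ≈ 3/(N × r).

Assuming r = 1 gives 0.025%, whereas r = 0.002 gives 12.5%. Near-total failure at any stage can thus hide a major genus. Depth does not measure r, and neither does the partner's positive, which may involve different strains.

With r unknown, state no percentage. Search prefilter reads, unassigned variants and related genera, then test her DNA using different primers, with positives and blanks. Clear signal above the blanks overturns the zero. A negative supports that assay's validated limit, as a fraction of 16S copies.

Evidence on how often r collapses is mixed. Measure it yourself as observed over expected share in a mock community, and apply the formula only to those strains.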